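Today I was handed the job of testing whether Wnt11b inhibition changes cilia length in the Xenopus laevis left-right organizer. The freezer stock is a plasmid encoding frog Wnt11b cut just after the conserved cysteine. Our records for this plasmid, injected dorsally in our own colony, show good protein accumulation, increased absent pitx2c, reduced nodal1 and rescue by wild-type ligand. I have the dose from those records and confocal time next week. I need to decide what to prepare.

Is there any reason to revisit where this protein ends? There would be if I were copying the cut into another species' Wnt or interpreting a new truncating variant. Nearby endpoints can rank in opposite orders in different orthologs, so in those cases I would compare several by abundance and phenotype.

Here the same plasmid has already been validated in the same animals by the same delivery route. It makes protein, its phenotype points toward inhibition, and wild-type ligand rescues it. I'll use it as it stands.

I'll confirm the stock's identity and inject the recorded dose dorsally with a lineage tracer. Siblings will receive control plasmid or the inhibitor plus wild-type ligand, and some will stay uninjected. I'll fix stage-matched neurulae, stain cilia, and measure them in targeted organizer cells with the group labels hidden. A few embryos from each batch can grow on for pitx2c as a routine check that the injections worked. I'll repeat across clutches and summarize lengths per embryo, since cilia from one animal aren't independent. No cloning is needed.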